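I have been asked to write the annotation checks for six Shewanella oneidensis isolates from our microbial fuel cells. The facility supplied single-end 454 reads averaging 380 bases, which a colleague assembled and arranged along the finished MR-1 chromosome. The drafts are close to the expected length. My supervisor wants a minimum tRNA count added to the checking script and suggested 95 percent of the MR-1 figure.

That minimum could fail every good draft. An assembler breaks contigs at repeats its reads cannot span, and often leaves out the whole locus. Since tRNA genes crowd into such places, very little missing DNA can remove many of them. Merely discounting duplicates would still leave my target too high.

I will mark each MR-1 tRNA that lies in an rRNA operon or in a repetitive tandem array of roughly 380 bases or more. My estimate is the reference total minus all marked genes, with no representative kept. A few will survive, so I will adjust the list against our actual contig ends.

E. coli K-12 loses about half under this treatment, but I cannot assume that fraction for Shewanella. I will run one predictor on MR-1 and on several trusted, identically processed drafts, scanning only ordered sequence, and centre the allowed range on the drafts' median. Outliers get aligned to MR-1, with attention to lone tRNAs absent from unique regions. Ordering more of the same reads would not recover the arrays.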